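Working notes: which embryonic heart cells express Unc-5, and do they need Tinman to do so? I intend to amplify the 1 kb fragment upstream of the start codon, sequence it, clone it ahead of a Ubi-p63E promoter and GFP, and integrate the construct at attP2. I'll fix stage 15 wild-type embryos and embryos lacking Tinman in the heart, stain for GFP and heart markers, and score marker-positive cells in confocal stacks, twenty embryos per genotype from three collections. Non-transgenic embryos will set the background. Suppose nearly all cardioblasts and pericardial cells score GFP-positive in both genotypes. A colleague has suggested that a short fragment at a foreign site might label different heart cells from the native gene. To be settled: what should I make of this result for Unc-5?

Your colleague's concern is fair in principle, since a 1 kb fragment can omit distant enhancers or repressors, and the surrounding chromatin can alter expression. However, attP2 is a well-behaved site, and such effects would more plausibly add or remove subsets of cells than label almost everything regardless of Tinman. They could matter in a working reporter, but there is a larger problem here.

Enhancer reporters were developed around minimal promoters, such as the hsp70 basal promoter, which are nearly silent alone. That silence is what lets you attribute GFP to the inserted fragment. The Ubi-p63E promoter, as normally used, lacks this property: it is a strong polyubiquitin promoter chosen to drive expression in essentially all cells. It should make cardioblasts and pericardial cells GFP-positive with or without your fragment or Tinman. Non-transgenic embryos control only for autofluorescence and antibody background, so they cannot expose this. Look at the epidermis and other tissues in your stacks, where I expect you will also find GFP.

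The result would therefore tell you neither which heart cells express Unc-5 nor whether they need Tinman. It is what the promoter alone should produce, and positive-or-negative scoring would hide even a substantial loss of enhancer activity. Rebuild the construct with a minimal promoter and include a version without the fragment at attP2. Also detect native Unc-5 by fluorescent in situ hybridisation in both genotypes, using heart markers that persist without Tinman. That answers your question directly and tests whether the fragment is a faithful proxy.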